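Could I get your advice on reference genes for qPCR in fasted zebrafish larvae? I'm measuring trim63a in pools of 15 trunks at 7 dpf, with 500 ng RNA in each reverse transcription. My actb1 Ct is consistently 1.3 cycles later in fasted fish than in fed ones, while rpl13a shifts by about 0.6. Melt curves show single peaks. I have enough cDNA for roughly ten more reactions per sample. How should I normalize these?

I wouldn't use actb1, and I'd treat rpl13a as provisional. With equal RNA input, those shifts suggest drops of about 2.5-fold and 1.5-fold, which would inflate your trim63a induction. Fasting can lower both, although their shared shift could partly reflect poorer reverse transcription.

- Spend six reactions on three more candidates in duplicate, such as eef1a1l1, b2m and tbp, checking primer efficiency on spare cDNA first. Save four for trim63a and repeats.
- Normalize to the geometric mean of the two or three steadiest across fed and fasted groups. NormFinder helps because it accounts for treatment group.
- If everything shifts, recheck RNA concentration and integrity, then report trim63a per input RNA alongside the normalized result.

Next time, add an external RNA spike before reverse transcription to reveal technical shifts.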